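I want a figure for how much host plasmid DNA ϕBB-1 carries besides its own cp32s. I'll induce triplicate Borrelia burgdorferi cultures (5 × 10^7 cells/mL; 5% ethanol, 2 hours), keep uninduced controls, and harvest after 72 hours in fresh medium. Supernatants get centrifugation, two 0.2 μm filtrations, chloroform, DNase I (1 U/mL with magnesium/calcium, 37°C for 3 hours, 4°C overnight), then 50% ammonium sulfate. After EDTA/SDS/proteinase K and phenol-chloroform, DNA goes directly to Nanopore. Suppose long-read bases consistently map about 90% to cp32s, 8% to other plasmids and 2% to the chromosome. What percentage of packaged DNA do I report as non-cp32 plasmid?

I'll follow the DNA from the culture onwards. Induced cells release phage, but also free DNA and membrane vesicles, both of which can pass the filters. Chloroform should open the vesicles and DNase should digest their contents, although 1 U/mL in rich medium may leave some behind. Ammonium sulfate is not selective for phage, so surviving DNA could reach the sequencer.

Could that account for 8%? The chromosome gives me an internal gauge. It is about 900 kb, against roughly 400 kb of non-cp32 plasmids at broadly similar copy number. Even if all the chromosomal 2% were contamination, it would bring only about 1% plasmid with it. Explaining the whole signal requires roughly ninefold preferential survival of plasmid DNA. Vesicles could supply plasmid-rich material, but it would have to withstand both chloroform and prolonged digestion, so I expect a modest contribution.

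Next, the capsids are opened and the DNA is sequenced without amplification. Extraction and library preparation have length biases, but headful packaging should give similarly sized linear molecules whatever their origin. Counting bases also stops short fragments from being overweighted. I see little reason for a large skew here.

Finally, a read could be assigned to the wrong replicon. In B31, lp56 contains an integrated cp32, so cp32-like sequence could be counted as another plasmid. Long reads usually distinguish these relatives, but I would check whether the 8% piles up in that segment, and list any such reads separately.

I would report about 8% of sequenced, DNase-resistant bases as non-cp32 plasmid, as the estimate of its share of packaged DNA, alongside 90% cp32 and 2% chromosome. Treating all the chromosomal signal as background would lower that only to roughly 7%. This is a fraction of DNA, and does not directly count particles carrying intact plasmids.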